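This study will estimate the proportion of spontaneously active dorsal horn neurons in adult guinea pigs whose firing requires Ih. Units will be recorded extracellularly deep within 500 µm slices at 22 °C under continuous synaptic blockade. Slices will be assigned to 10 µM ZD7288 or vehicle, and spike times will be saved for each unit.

The primary endpoint will be firing during exposure minutes 85–90, with inhibition defined as at most 20% of the pretreatment rate. Earlier windows could misclassify dependent neurons, because block in thick, cool tissue can take 70–90 minutes to near completion. As this timing is provisional, we will first follow Ih by voltage clamp at matching depth, temperature and flow. If 1 − I(t)/I(baseline) plateaus near one at a different time, we will move the window accordingly before collecting spike data. Vehicle slices will be scored over the identical window.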